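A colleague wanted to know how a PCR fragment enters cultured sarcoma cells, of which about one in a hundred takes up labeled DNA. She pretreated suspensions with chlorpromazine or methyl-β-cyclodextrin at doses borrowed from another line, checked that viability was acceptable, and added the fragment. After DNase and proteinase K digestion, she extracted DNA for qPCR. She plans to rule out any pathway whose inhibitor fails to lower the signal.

Her samples cannot yet rule out either pathway. An inhibitor can block only the rare competent cells, but it can damage any membrane, and digestion does not reliably remove DNA that leaks in.

The treated-to-control ratio is roughly r + kd/f, where r is the share of genuine uptake remaining, f the competent fraction, d the newly leaky fraction, and k the DNA per leaky cell relative to a competent one. At equal loading, leakage in 1% of her cells would conceal complete inhibition while passing her viability check.

She should confirm f by confocal microscopy after protease stripping, then titrate several drugs per pathway in this line. An impermeant dye present during DNA exposure estimates d, and probe brightness estimates k. She should repeat the qPCR at doses keeping kd/f well below the decrease sought. These safeguards are reasoned rather than validated, so she should also inspect the cells and count positives. A large rise probably means damage, and assigning a route requires reproducible decreases with independent inhibitors.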